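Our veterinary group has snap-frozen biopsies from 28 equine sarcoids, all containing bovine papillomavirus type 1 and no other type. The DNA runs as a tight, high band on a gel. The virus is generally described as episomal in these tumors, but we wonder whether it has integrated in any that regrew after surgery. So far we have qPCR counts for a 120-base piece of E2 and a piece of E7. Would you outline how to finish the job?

The biggest improvement is to examine far more of the viral genome. Your E2 count drops only if a break or deletion hits those 120 bases, so a circle opened anywhere else looks intact. The plan below comes from cervical HPV testing, and its accuracy and cutoffs need checking in horses.

1. Design BPV-1 primers and hydrolysis probes for about five amplicons of 1–2 kb, running from E1 through E2, the E4/E5 region, L2 and L1. Include both late genes and close the gaps, since each gap is a blind spot.
2. Make an E6/E7 reference of similar length. A short reference would survive fragmentation better than the tiles and mimic integration. This assumes that BPV-1 integrants retain E6/E7.
3. Run each assay separately against its own standard curve, extending the elongation time and verifying efficiency.
4. Divide every tile count by the reference count and take the minimum, R. An average would bury one affected tile among four normal ones.
5. Provisionally score R above 0.9 as presumed episomal, 0.1–0.9 as mixed, and below 0.1 as integrated. Repeatedly test intact viral circles in horse DNA, handled like the biopsies, and reduce the upper cutoff if they fall beneath it.
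6. Calculate copies per cell as 2 × E6/E7 copies ÷ copies of a single-copy horse gene. Flag negatives above a few dozen copies per cell, where episomes can swamp an integrant. Sarcoids may well exceed that.
7. Sequence junctions in a subset and see whether the breakpoints lie in the depleted tiles. Ligation-mediated PCR also misses junctions, so repeat it with fresh DNA and another restriction enzyme before rejecting a call.

That confirmation matters because an episome with a deletion can look integrated. Conversely, complete tandem copies in a chromosome can look episomal. Do not extend the series with paraffin blocks, whose DNA is too fragmented for these products.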